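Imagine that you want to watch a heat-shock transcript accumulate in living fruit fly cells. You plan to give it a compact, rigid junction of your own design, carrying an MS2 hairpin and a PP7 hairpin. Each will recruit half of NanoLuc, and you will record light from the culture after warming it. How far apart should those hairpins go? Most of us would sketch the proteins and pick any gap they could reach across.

That sketch can hand you a dark tag. In one rigid scaffold in lysate, three nucleotides is bright, eleven gives nothing, and twenty-one partly recovers. Whether your junction does this in fly cells is something to check.

Why would light come back? The favored explanation is helical phase: added nucleotides turn the halves apart, and still more bring them around again, farther away. But that is unsettled. Changing stem lengths ought to turn them too, and it barely matters. The dark RNA may simply misfold.

Either way, you choose by measurement. You could start from M-3-P, the MS2-first, three-nucleotide tag, which also works in mammalian cells. For your own junction, titrate RNA in reporter lysate, since excess lowers signal. Below that excess, compare matched amounts of your design and spacers of 3, 5, 7, 11 and 21, in both hairpin orders. Include no-RNA, binding-defective and flexible-tag controls. This won't reveal the cause, but it finds working tags. If yours is near the top and well above the negatives, take it into fly cells for confirmation. Otherwise, take the brightest.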